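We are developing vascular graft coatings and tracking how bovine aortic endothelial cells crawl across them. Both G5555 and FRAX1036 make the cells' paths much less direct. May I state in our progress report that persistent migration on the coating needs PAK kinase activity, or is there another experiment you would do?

Add a PI3K inhibitor before claiming that. Run vehicle, G5555, 10 µM LY294002 and both, confirming that each drug acts. In fibroblasts, inhibited PAK apparently becomes an accumulating scaffold that boosts PI3K, an effect your two compounds could share. Results vary by lab and cell type, with phospho-AKT sometimes falling, so check phospho-AKT, cortactin rings and spreading before tracking. Restored persistence means catalysis is dispensable under PI3K inhibition. Worse persistence with both drugs than with LY294002 alone supports your statement. If LY294002 itself abolishes persistent migration, the question stays open.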